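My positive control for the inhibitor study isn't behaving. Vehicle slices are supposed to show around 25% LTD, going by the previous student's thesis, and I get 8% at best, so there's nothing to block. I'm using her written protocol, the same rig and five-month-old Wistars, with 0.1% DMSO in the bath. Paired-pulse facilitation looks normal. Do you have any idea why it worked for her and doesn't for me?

My first suspicion is that her slices rested longer. Assuming you're using 1 Hz, adult LTD can take hours after slicing to develop, and normal paired-pulse facilitation doesn't show that it's inducible. Check her notebooks for dissection and train times, then for actual ages, calcium, magnesium, temperature and stimulus strength, which often drift from written protocols. The DMSO is unlikely to matter.

The timing may vary between rigs, so compare trains at your usual time and five to seven hours after dissection. If later works, run vehicle and inhibitor then.

Otherwise, run slices from a two- to three-week-old rat, with and without vehicle. Good LTD points to age. If they fail too, make fresh ACSF with 2.5 mM calcium and 1.3 mM magnesium, and confirm 30 to 32 °C in the bath.

If adults still fall short, try 900 pairs at 1 Hz, 50 ms apart, checking with APV that it still engages the mechanism your inhibitor targets.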